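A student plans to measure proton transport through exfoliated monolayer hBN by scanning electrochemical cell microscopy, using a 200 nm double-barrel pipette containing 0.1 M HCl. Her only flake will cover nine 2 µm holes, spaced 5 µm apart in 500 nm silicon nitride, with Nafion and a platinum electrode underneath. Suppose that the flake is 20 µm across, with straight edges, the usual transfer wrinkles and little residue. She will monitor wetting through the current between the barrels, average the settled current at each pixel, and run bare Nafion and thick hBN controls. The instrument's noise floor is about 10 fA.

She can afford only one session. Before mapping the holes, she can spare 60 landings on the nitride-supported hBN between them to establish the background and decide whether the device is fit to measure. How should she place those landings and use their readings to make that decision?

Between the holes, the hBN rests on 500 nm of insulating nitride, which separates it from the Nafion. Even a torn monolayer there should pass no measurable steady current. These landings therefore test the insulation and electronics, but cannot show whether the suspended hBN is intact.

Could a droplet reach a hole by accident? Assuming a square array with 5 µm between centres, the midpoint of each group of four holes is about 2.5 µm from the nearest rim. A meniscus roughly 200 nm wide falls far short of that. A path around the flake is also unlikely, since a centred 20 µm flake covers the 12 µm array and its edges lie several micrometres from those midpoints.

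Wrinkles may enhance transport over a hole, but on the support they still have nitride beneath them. Does that nitride really isolate them, though? A wrinkle lifts the crystal and leaves a cavity, and with holes only 5 µm apart, some cavities could easily reach hydrated Nafion. If one holds water, protons could cross intact hBN and travel along it to a hole. A sound device might then show real current on the support, and a blind grid would risk inflating the background or condemning her only flake.

She should locate the wrinkles beforehand by atomic force microscopy, with the Nafion already applied and all nine holes in view. About 45 landings should go on flat hBN well clear of wrinkles and rims, and only those should set the baseline and scatter. The other 15 should follow wrinkles and be read separately.

If the flat areas sit near 10 fA, she should map the holes. Current along a wrinkle that leads to any hole is compatible with real transport and is no reason to stop. She should suspect leakage when sustained current appears with no such connection.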